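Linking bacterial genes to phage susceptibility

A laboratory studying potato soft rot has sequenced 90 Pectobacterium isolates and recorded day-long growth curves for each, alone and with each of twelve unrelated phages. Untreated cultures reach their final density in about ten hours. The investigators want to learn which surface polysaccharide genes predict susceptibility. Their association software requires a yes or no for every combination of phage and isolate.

Assign these labels from areas integrated over a fixed 0–24 hours. The customary stop at stationary phase labels any isolate that lyses later as resistant, which can obscure a true genetic association. Divide each infected area by its matching control area and enter "yes" below 0.8, provided this lies beyond control variation. Treat speed as a separate trait, defined by when the cumulative ratio first falls below 0.8. Evidence for late lysis covers few phages, so score both windows and examine the curves behind conflicting labels before testing any genes.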